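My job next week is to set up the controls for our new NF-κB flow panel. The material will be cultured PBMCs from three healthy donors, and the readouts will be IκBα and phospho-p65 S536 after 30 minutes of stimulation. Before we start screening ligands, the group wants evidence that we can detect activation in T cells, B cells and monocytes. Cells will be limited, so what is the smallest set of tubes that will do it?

My reflex is vehicle and PMA plus ionomycin, but that habit comes from IL-2 assays, which need calcium and NFAT. Here I'm reading events at IκB kinase, and PMA reaches it through protein kinase C. In cultures like ours, PMA alone activates essentially every T cell and every B cell. One tube covers two lineages.

It won't cover the third. Monocytes don't respond robustly to that treatment, for reasons that remain unresolved, and I could end up blaming a perfectly good panel. They do respond strongly to LPS. I can't use only LPS either, since T and B cells won't have responded to it at 30 minutes. So I need three tubes per donor, nine in all.

My bench sequence will be as follows.

1. I'll put 180 μL of cells in each tube and add 20 μL of vehicle, 500 nM PMA or 1 μg/mL ultrapure LPS. That gives 50 nM PMA or 100 ng/mL LPS in 200 μL.
2. The rack goes into the 37°C water bath for 30 minutes.
3. I'll add 2 mL of BD Phosflow Lyse/Fix buffer per tube and allow 10 minutes at 37°C.
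4. Next comes BD Perm Buffer II, for 30 minutes on ice.
5. After blocking, I'll stain for both signaling markers plus CD3, CD20 and HLA-DR.
6. I'll overlay each lineage on its own vehicle histogram, expecting IκBα to drop and phospho-p65 to climb.

I can spare a tenth tube for PMA plus ionomycin in one donor. With that beside it, I'll confirm that PMA alone leaves essentially no resting T or B cells in our hands. I'll also record gate counts, because a normalized histogram could hide monocyte loss.

The standing template will be vehicle, PMA alone for T and B cells, and LPS for monocytes.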